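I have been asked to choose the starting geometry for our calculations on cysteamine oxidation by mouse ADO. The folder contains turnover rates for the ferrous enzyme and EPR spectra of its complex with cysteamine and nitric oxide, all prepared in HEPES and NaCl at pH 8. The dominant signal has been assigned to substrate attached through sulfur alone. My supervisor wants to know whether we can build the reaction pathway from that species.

I could simply model the most abundant species, but abundance does not establish that it reacts. These samples were made in plain buffer, where ADO handles cysteamine poorly. Glycerol at 55% improves kcat/KM about sevenfold and appears to move the substrate into a form bound through both thiolate and amine. Our dominant signal may therefore represent the unproductive arrangement.

Before committing computer time, I need paired spectra and kinetics at 0, 40 and 55% glycerol by volume. That means 0, 500 and 688 µL of 80% stock per mL, allowing for carryover with the protein and holding buffer and salt constant. A token addition would tell me little. I cannot swap in sucrose or PEG-200, since they inhibit, or use ferric protein, whose complex is unresponsive.

For the kinetics, I will aerate gently, measure hypotaurine with matched standards and blanks, and fit v = kcat[E][S]/(KM + [S]), counting only ferrous enzyme.

If the bidentate signal grows along with efficiency, I will start from that geometry. I will still call it provisional, because the evidence is sparse and nitric oxide only stands in for oxygen.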